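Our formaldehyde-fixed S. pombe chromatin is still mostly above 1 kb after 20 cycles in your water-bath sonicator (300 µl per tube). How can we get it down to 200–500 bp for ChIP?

My best bet is too much crosslinking, compounded by inefficient sonication. For the next prep, fix with 1% formaldehyde for 10 to 15 minutes at room temperature, quench with 125 mM glycine for 5 minutes, and shear a more dilute sample.

These are the causes I would work through:

1. Overfixed chromatin resists shearing however long you sonicate. If you currently fix for 30 minutes or use 3% formaldehyde, cut back first.
2. The sample may be too dense or poorly lysed. Use about 20 to 25 OD units of log-phase cells per 300 µl, and bead-beat until at least 80% look broken under the microscope. Shear in buffer containing 0.1% SDS.
3. Energy transfer may be poor. For 1.5 ml tubes, 300 µl is usually the upper limit, so try 150 to 200 µl in the hard plastic tubes recommended for the instrument. Use high power, 30 seconds on and 30 seconds off, with the water at the marked level and 4 °C. Avoid floating ice, which absorbs energy.
4. The gel may be misleading you, because crosslinked DNA runs large. Reverse crosslinks overnight at 65 °C, treat with RNase A and proteinase K, and purify before running on 1.5% agarose.

To tell these apart, split one culture between your current fixation and a 10 minute fixation. Shear each at the usual density and diluted threefold, sampling at 10, 20, 30 and 40 cycles. Improvement with shorter fixation or dilution identifies the culprit. If everything stays large, test chromatin that shears well for a colleague to check the instrument. Use the fewest cycles that work, since excess sonication damages epitopes.

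If it still stalls, use a probe or focused sonicator, or digest with titrated micrococcal nuclease and sonicate briefly, which suits histone marks particularly well. Check enrichment at a known positive locus before adopting lighter fixation, as indirectly bound proteins can lose signal.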